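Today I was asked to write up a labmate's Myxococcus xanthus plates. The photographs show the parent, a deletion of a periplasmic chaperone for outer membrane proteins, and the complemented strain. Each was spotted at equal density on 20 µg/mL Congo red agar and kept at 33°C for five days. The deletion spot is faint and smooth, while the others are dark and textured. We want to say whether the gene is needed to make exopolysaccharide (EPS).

The missing chaperone helps build the outer membrane, and every photograph shows cells grown on a potentially toxic dye. If the barrier leaks, Congo red could thin the spot and make it faint with EPS production intact. The rescue doesn't help me choose, since it would also mend the barrier.

I need survival numbers first. I'll plate three tenfold dilution series per strain on 1.5% agar, with and without 20 µg/mL Congo red, and count after five days at 33°C. Dividing colony-forming units per mL with dye by those without gives plating efficiency. Dividing the parent's value by the deletion's gives fold sensitivity.

I also need independent stains, so I'll pour 0.5% agar with either 50 µg/mL calcofluor white or 20 µg/mL trypan blue. I'll trust them only if growth is similar and an EPS-deficient control stays faint.

Poor survival with normal stains would mean dye sensitivity without detectable EPS loss, and I'd follow up with vancomycin, rifampin and ampicillin to examine permeability. Weakness in both stains would support reduced EPS. Until then, my draft will describe only how the spots look.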